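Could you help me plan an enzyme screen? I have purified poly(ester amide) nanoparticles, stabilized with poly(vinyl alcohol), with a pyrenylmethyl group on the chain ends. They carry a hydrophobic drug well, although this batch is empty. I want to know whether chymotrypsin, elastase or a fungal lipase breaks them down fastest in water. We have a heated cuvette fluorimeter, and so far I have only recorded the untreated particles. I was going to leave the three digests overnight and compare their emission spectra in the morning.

Record time courses, because a morning reading could put your fastest enzyme last. The pyrene band ratio in such particles starts at a water-like value, about 0.61, even though they can carry hydrophobic drugs. Degradation raises it to about 0.67–0.69, after which it can slip back. A fast digest that has passed its peak may therefore read below a slow one.

1. Excite at 339 nm, scan 350–450 nm and calculate R = I(387)/I(376), checking the band maxima. Take every reading at 37 °C.
2. Measure intact particles for R(0). Establish the direction and range of change with a portion hydrolysed in 2 mM NaOH for 24 hours at 37 °C.
3. Confirm that adding base or enzyme causes no instant shift.
4. Read each digest and an enzyme-free control every few minutes, then regularly until R levels off.
5. Plot R(t) − R(0) and rank the enzymes by time to the peak.

The evidence for the fallback is limited and comes from proteinase K, so check each curve's shape. Run light scattering alongside, since particles can remain at the peak, and confirm cleavage by mass spectrometry.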